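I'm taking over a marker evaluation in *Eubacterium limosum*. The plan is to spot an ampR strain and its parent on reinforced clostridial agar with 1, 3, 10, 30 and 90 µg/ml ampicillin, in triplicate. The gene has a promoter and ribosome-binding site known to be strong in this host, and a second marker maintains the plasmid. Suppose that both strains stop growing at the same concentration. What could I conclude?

Most people would suspect unsuitable expression signals, but ours are proven in this host.

I notice instead that all those plates vary only the dose. The compound and the growth format never change, and a negative can't be extended across things that were never varied. If I wrote "ampR doesn't work in *E. limosum*", I'd be ruling on other penicillins and on liquid culture without having looked at either.

I would probably be wrong, too. A tie on ampicillin agar is expected in this species, although ampR protects up to roughly 5 µg/ml in broth and works on carbenicillin agar at about 15–25 µg/ml. The difference is unexplained. Even switching drugs might not be enough with this series, since that window could fall entirely between my 10 and 30.

All I could write is "no selection on ampicillin agar at these doses; carbenicillin and broth untested". The gene stays a candidate until I've tried both. I'll add carbenicillin plates at 5, 10, 15, 20, 25 and 35 µg/ml, and broth titrations of each drug starting at 0.5 µg/ml. The known limits are rough, so I'll find our own lowest dose that stops the parent and highest that supports the marked strain, then test that range on fresh transformants with a no-DNA control.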